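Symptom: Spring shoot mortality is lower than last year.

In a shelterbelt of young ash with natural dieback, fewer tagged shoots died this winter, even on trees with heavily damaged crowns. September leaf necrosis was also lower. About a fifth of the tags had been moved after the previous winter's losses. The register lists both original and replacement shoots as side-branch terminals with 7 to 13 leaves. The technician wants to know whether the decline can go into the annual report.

Diagnosis: A false improvement can appear when tags migrate from dead branches to vigorous collar sprouts. Such shoots, generally with upwards of 20 leaves, can escape much of the damage seen elsewhere on the tree and dilute the average. The register rules this out, because old and new tags alike are on ordinary branch terminals with modest leaf counts.

Action: Calculate mortality in the normal way, keeping replacements in the sample. For both years, treat shoots killed by girdling beneath the annual growth as missing, then divide dead shoots by dead plus surviving shoots. Calculate leaf necrosis as necrotic leaves divided by total leaves. Compare years with binomial models that allow for crown status, tree cover and the grouping of shoots within trees and plots. No separate vigour class or correction is needed.

Report the decline with its confidence interval as less damage to the monitored shoots this year. One milder season does not establish that the trees are recovering or that spore production has fallen.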